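I could easily have read "replicates across listeners" as "settled". The network layer that best matches an auditory brain region can recur in new listeners, yet change when the comparison metric changes, because one metric reweights the network's features and the other doesn't.

Crop spectrometers set a similar trap. Replicate readings of canopy water can be tight while instruments with different optics sit apart, possibly owing to stray light and dark signal. In each case the error bars leave out whatever all the repeats had in common.

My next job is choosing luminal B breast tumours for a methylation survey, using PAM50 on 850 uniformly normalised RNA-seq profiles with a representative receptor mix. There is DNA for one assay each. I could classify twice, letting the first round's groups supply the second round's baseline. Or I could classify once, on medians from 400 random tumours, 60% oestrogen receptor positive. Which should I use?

The shorter route commits me to one arbitrary draw, and no check made within that draw can show what another would do. The subset is my metric, or my optics. I would overtrust the list and spend DNA on tumours that another seed calls luminal A. But I have no standard instrument to calibrate against, and two draws don't ask different questions as two metrics do, so I should shrink the draw's influence.

Size and receptor matching won't be enough. So many tumours nearly tie between centroids that about 5% of calls change between draws, against about 1% after recentring on balanced subtype means. I'll classify twice, then. After the median-based round, I'll compute each gene's mean per subtype across all 850, average those means without weighting, subtract the result from the original log2 values and reclassify. I'll run ten starts and flag any remaining switchers before committing DNA.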